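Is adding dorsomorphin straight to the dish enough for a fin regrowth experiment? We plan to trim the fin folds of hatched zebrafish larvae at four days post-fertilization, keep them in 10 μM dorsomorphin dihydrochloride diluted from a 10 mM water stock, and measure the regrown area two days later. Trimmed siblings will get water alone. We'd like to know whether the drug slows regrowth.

Adding it to the medium is the right approach here.

The delivery caution attached to this compound concerns much younger fish. When the water-dissolved salt is given at 10 μM from late blastula, it dorsalizes dechorionated embryos, but can do far less to embryos still in their chorions. In that setting you remove the chorions before dosing. Your larvae have hatched, so there is nothing to remove, whatever the reason for the difference in embryos.

For each well, mix 4 μL of stock into 4 mL of medium, and prepare the control medium with 4 μL of water. Trim all the larvae at the same position, assign them to wells at random, and keep their density and temperature equal. If you renew the solutions, do so on the same schedule for both groups.

Photograph the fins just after trimming and again at two days, noting the larvae's general health, and measure the images without knowing which group they belong to. Run the bath treatment as you've described it.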